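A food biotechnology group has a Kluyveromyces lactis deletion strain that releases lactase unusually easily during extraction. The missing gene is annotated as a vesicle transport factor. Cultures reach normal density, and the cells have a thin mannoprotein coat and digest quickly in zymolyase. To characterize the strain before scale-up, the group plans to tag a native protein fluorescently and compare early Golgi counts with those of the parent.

A cisterna is counted only if the tagged cell survives and the cisterna holds enough marker to be seen.

Let a cell have N early cisternae and M marker molecules, of which a fraction f resides in those cisternae. If each molecule has brightness b, the mean signal per cisterna is I = bMf/N. The expected count is C = Np, where the detection probability p falls as I approaches background. Therefore:

C(mutant)/C(parent) = [N(mutant)/N(parent)] × [p(mutant)/p(parent)].

Counts give the true ratio only when p matches between strains. The customary markers, Anp1 and Mnn9, are held in place by retrograde transport. A transport defect can reduce M or f, lowering C while N stays constant. A smaller tag does not repair that defect.

The equation also assumes that the tagged strain exists. Both proteins build wall mannan, and a slight loss of activity from tagging may be intolerable when that pathway is already weak. Normal culture density does not measure this margin.

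Both conditions point to a marker outside the damaged pathway.

1. Identify the pathway from the phenotype. The thin coat and zymolyase sensitivity implicate mannosylation.
2. Reject its enzymes and their suppliers, including the GDP-mannose transporter Vrg4.
3. Favor an unrelated Golgi protein previously tagged in this strain. In Saccharomyces ecm9Δ, that choice is Yol107w-3×EGFP. A K. lactis counterpart would only be a candidate.
4. Tag parent and mutant simultaneously, alongside a locus known to accept tags. Failure confined to the candidate in the mutant calls for another marker. Occasional survivors may have suppressors or truncated tags.
5. Establish colocalization with Anp1 in the parent, and compare with Sec7 in both strains.
6. Measure total fluorescence, which tracks bM, and its punctate fraction, which approximates f. Interpret counts only when puncta stand well clear of background in both strains, and confirm differences by restoring the gene.

The supporting evidence is one Saccharomyces deletion, with lethality only inferred. Tetrads from a tagged heterozygous diploid would test lethality here.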